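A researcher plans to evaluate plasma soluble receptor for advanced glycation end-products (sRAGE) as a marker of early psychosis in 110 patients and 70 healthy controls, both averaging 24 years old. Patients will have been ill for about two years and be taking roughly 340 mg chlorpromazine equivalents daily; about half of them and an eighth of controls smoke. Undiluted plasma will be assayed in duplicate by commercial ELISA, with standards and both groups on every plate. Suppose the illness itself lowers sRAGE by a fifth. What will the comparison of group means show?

The patients' mean will most likely be lower by roughly a fifth, and the difference should be statistically significant.

Assuming a between-person standard deviation of roughly 40% of the mean, groups of 110 and 70 give a standard error of about 6% on the difference. A 20% reduction is over three standard errors, giving roughly 90% power. Running both groups on every plate keeps plate variation from biasing the comparison.

Could smoking distort this? The groups differ in smoking prevalence by about 38 percentage points, so even a 15% shift in smokers would move the comparison by only about 6%, too little to erase the reduction. Antipsychotics would have to raise sRAGE by about a quarter to cancel it, and there is no strong reason to expect that. Treatment-related weight gain would, if anything, tend to widen the gap.

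Because only patients are medicated, the means cannot establish how much of the gap is due to illness. Given the supposed effect, though, expect clearly lower average sRAGE, with substantial overlap between individuals.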